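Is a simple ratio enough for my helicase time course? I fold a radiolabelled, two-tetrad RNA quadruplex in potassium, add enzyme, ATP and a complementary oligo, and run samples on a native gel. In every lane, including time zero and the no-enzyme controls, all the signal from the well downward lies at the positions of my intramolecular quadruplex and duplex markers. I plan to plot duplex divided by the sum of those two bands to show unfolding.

Yes, your ratio is fine. It misleads when the RNA also forms an intermolecular quadruplex, usually seen as a slower band, because that species can produce duplex while the intramolecular fold remains intact. Your two bands contain all the signal throughout, so any new duplex must come from the intramolecular form.

Calculate D/(D + M) for each lane, where D is the duplex intensity and M is the folded RNA intensity. Plot it against time beside your no-enzyme control, which shows how much the oligo captures without help.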